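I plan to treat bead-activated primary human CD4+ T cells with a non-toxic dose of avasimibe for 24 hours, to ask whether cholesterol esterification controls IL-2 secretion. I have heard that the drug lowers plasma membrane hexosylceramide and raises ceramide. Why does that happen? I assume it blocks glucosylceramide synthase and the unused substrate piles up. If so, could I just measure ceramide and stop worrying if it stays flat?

Avasimibe does suppress glucosylceramide synthase (GCS) in these cells. Hexosylceramide drops sharply because its main form in T cells is glucosylceramide, the enzyme's product. Ceramide rises too, but the reason is unsettled. Leftover substrate is one possibility and a separate drug action is another, since cells that lose GCS do not always accumulate ceramide. A flat ceramide reading therefore cannot clear the drug. Build the controls into your first experiment.

1. Titrate pactimibe, which inhibits the esterifying enzyme SOAT with no detectable GCS suppression in these cells. Find a non-toxic dose that removes as much cholesteryl ester as your avasimibe dose. Without that match, a smaller IL-2 response could just mean weaker SOAT inhibition.

2. Divide each donor's cells among vehicle, avasimibe, pactimibe and the selective GCS inhibitor eliglustat. GCS knockout is an alternative to eliglustat. This comparison matters most, because it separates the two enzymes. Resemblance to PDMP, another GCS inhibitor, would not do so: in some cell lines PDMP also suppresses ceramide kinase activity and makes cholesterol collect in lysosomes.

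3. At 24 hours, collect supernatants for IL-2. Measure viability, esters, and plasma membrane hexosylceramide and ceramide in every arm.

4. Divide each sample's hexosylceramide/ceramide ratio by that donor's vehicle ratio, so that membrane yield drops out. Examine the two lipids separately too. A hexosylceramide loss counts even when ceramide has not moved.

5. Compare the IL-2 responses. If eliglustat alone copies avasimibe, pursue GCS. If both controls copy it, allow for a contribution from each pathway. If pactimibe alone copies it and leaves the sphingolipids unchanged, take esterification as your favoured explanation.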